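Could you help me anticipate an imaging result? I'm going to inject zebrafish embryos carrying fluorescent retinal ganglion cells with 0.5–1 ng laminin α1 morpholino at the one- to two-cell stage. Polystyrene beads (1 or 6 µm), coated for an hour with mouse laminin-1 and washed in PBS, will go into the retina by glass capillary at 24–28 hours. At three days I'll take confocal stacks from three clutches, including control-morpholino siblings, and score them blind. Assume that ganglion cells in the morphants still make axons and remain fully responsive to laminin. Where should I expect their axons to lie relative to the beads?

Your stacks will show where fluorescent ganglion cell processes have ended up, so the question is what else could put them beside a bead. Axons can follow surfaces, and a bead or its injection track could offer a path. If the coating did nothing, though, I would expect mostly incidental contacts, with disorganised axons passing or skirting the beads. To mimic laminin, the plastic would have to recruit and hold axons about as well as a potent ligand for their integrins. That is unlikely, particularly for a 1 µm sphere, which offers very little surface to follow. Laminin adsorbs well to polystyrene and should survive PBS washing. BSA-coated beads in morphants would measure the physical contribution, which your control-morpholino siblings cannot do.

Endogenous laminin could also hide the effect by providing a competing cue. However, the knockdown depletes laminin-1 at the inner limiting membrane, making a coated bead a conspicuous local source. Your beads arrive just before the first ganglion cells extend axons, at roughly 28–32 hours, so some recovery from the morpholino by three days should not erase paths already laid down. Because this is a contact cue, beads beyond the reach of ganglion cell processes should have little effect.

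I would expect morphant axons to be closely associated with nearby beads, hugging or wrapping the surfaces of the 6 µm beads and running in bundles that touch or enclose the 1 µm beads or their clumps. Axons elsewhere should remain disorganised, and control siblings should largely keep their normal basal route to the optic nerve head. Score contact in individual optical sections, since projections can create false overlaps, and trace processes to distinguish axons from dendrites. The three-day images should show the association, although establishing that bead contact determines where an axon first emerges would take earlier time-lapse imaging.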